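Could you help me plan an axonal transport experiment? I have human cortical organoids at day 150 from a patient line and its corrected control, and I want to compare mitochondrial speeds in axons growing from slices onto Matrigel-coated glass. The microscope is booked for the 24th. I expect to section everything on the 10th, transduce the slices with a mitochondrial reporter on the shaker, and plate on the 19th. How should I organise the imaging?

Move your sectioning to the 19th, and plate after only 1–3 hours of incubator recovery. Slices that spend days floating can fail to stick, which would leave you no axons to film. Add the reporter virus to whole organoids on the 17th.

Leaving them intact may mean more central necrosis, but the dead tissue tends to fall away, and the remaining ring can attach and sprout. Confirm attachment when you change medium on the 21st. On the 24th, film both lines with identical settings, then stain to verify that the tracked processes are axons.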